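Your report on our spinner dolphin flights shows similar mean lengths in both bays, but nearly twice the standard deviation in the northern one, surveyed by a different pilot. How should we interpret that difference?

I would treat it as a probable measurement difference for now. Pilot and bay are confounded, so the extra spread cannot yet be credited to the dolphins, and similar means do not show that the measurements were equally precise.

The likeliest cause is flying technique. Lower flights magnify altitude errors, so compare the pilots' logged heights. Even a laser can be off by a few tenths of a metre over water, adding about 2% scatter at 15 m but under 1% at 45 m without shifting the mean. That alone could double your spread only if the dolphins are very similar in size. Shooting during climbs, tilting the camera or accepting bent or submerged animals also adds scatter. Rougher water could do the same. Alternatively, the northern groups may really contain more calves and more large adults.

The quickest check is to compare repeat measurements of the same individuals, from separate passes, within each bay. If northern repeats are noisy enough to explain nearly four times the variance, the difference is methodological. If repeats are equally tight, it may be real, although errors affecting whole flights could still be hiding. Plot lengths by flight and altitude to catch those and any outliers, then compare again with identical quality rules and calves separated.

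If that doesn't settle it, have both pilots fly the same groups and a floating 2 m pole at the same height, with about ten passes each. Until then, use the means with Welch confidence intervals and hold off on conclusions about age structure.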